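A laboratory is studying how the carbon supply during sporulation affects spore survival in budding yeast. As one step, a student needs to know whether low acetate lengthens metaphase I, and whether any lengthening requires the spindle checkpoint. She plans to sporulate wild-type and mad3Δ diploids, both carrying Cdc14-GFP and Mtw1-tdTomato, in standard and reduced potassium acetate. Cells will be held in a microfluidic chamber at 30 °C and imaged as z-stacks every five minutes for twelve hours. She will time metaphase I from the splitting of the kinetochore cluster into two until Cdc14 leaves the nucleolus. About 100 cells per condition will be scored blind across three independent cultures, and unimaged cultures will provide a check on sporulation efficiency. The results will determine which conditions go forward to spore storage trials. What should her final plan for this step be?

The main question is whether the scored interval represents metaphase I. Meiotic kinetochores disperse during prophase and then regroup, so an early scattered signal could be mistaken for splitting, but two persistent clusters should be recognisable in consecutive z-stacks. Cdc14 release closely accompanies anaphase I onset and does not need Mad3. Low acetate might conceivably delay release itself, although the kinetochore channel would then reveal clusters moving apart while Cdc14 remained nucleolar.

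Five-minute sampling is coarse for a single cell, but metaphase I usually lasts tens of minutes, and about 100 cells per condition should resolve a useful shift. Deleting MAD3 may shorten the interval even in standard medium. The four conditions already allow for that, since checkpoint dependence is judged by whether the acetate effect differs between genotypes. Any effect of the deletion on prophase falls before the clock starts.

Reduced acetate could also delay entry or lower the proportion of cells that divide, leaving an unrepresentative sample within twelve hours. This is a plausible risk, but it would be evident in the movies, and the claim concerns cells that reach metaphase I. Serious light damage or chamber stress should appear as poor meiotic progression relative to the unimaged cultures, although that comparison cannot exclude subtle timing effects. All conditions receive the same illumination, which limits that concern. Lowering potassium acetate also lowers potassium and osmolarity, but the immediate purpose is to choose among these media for storage trials, so separating those contributions would not alter the choice.

She should proceed as planned, with the three cultures serving as the independent replicates. Lengthening in wild type that disappears in mad3Δ would support a checkpoint requirement, whereas similar lengthening in both would point to a delay independent of Mad3.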